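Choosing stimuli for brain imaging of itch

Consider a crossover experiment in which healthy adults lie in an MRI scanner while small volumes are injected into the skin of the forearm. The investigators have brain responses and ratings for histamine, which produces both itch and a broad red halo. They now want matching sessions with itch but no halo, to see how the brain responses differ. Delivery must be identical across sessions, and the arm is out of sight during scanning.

The usual first choice is to put cowhage extract in the syringe, on the assumption that a non-histaminergic itch brings no flare. However, flare depends on recruiting mechano-insensitive C-fibres, and recruitment depends on route as well as agent. Cowhage spicules redden about a square centimetre, whereas injected extract affects roughly ten times as much skin and hurts more. The likely, though unproven, reason is that injection reaches deeper endings. Both scanner conditions would then include flare, with nobody watching the arm.

Use β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Inject 50 µL intracutaneously, with separate sites and at least 10 minutes between injections. BAM8-22 can release some mast-cell histamine, but at this concentration any redness generally stays local.

Because the evidence is limited, pilot both outside the scanner alongside vehicle and histamine. Image perfusion at baseline, 1.5 and 3.5 minutes, and rate itch and pain separately. Review any site with spreading flare or peak itch below 1 out of 10.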